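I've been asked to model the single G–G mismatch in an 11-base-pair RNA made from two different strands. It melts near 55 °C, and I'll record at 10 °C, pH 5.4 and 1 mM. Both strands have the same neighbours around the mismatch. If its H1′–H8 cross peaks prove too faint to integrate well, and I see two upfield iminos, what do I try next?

The obvious fear is that the strands have separated, but I'll be 45 degrees below melting. I'm more concerned that I would be using intensity as a ruler on something with two nearly equivalent arrangements. Hopping between arrangements at slow to intermediate rates smears resonances out, so a short distance can pass for a long one.

With matching neighbours, neither guanine has a better claim to the syn position. Swapping could flatten the strong syn cross peak until I called both bases anti. More scans would only measure that misleading peak more precisely. I might then compound the mistake by drawing a hydrogen bond for each imino, although an exposed one can survive in a sample this cold and acidic.

So my starting model will be a Hoogsteen pair alternating between syn–anti and anti–syn, with the anti imino bonded to O6 and the syn imino facing solvent. I'll order one strand with N1-methylguanosine at the mismatch, since it cannot donate an imino bond but fits the syn position. Then I'll record an aromatic carbon–proton correlation, looking for C8 roughly 4 ppm downfield of the anti values, and a NOESY, looking for H1′–H8 intensity approaching cytosine H5–H6. Before trusting either, I'll check that methylation removes the syn imino and leaves the rest almost unmoved.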